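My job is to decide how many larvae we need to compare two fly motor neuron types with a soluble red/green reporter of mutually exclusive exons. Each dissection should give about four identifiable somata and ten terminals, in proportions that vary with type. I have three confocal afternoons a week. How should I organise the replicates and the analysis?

Before counting anything, I notice that these observations come from two kinds of location. Locations within a cell can disagree systematically, and averaging an uneven mixture builds in a bias that more samples won't remove.

Going by the one gene with evidence, terminals should favour the dominant exon more strongly than somata, for reasons unknown. Whichever type supplies a larger share of terminals would appear more committed to that exon.

Each larva will therefore give me separate somatic and terminal means for each type, and types will be compared within a compartment. I also need larvae carrying the colour-swapped construct, which doubles the schedule. For each construct I'll calculate D = log2[(B/A in terminals)/(B/A in somata)], with animals as replicates. The mean of the two D values estimates the colour-independent shift, and half their difference the colour effect. I'll set final numbers from a pilot's scatter, after calibrating each compartment with both constructs.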